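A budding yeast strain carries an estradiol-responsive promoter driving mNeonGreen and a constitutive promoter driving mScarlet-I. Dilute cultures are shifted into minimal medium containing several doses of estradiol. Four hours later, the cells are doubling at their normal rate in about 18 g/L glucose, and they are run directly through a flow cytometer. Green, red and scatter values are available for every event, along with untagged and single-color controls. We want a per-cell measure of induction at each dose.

Begin with what produces the signal. After background subtraction, fluorescence is the product of detector response, the amount of mature protein and the fraction of that protein able to fluoresce. Let c be a cell's general expression capacity and a its relative promoter output. With constants kG and kR, the two signals are:

G = kG × a × c × fG

R = kR × c × fR

Division removes the shared capacity:

G/R = (kG/kR) × a × (fG/fR)

The ratio therefore tracks promoter output whenever fG/fR is the same across cells. Protonation sets each fraction approximately as:

f = 1 / (1 + 10^(pKa − pH))

Reported pKa values in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. These make fG/fR about 0.3 at pH 5. That matters after glucose is removed or exhausted, when some cells acidify strongly and can form a false low peak. In that case, one uses mScarlet-I as the reporter and divides by forward scatter.

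These cells, however, are dividing normally in abundant glucose and are measured straight from their medium. Their cytosol should be near neutral. Between pH 6.8 and 7.4, the formula puts fG/fR between about 0.96 and 0.99, which is effectively constant. The ordinary ratio is the right measure, and it is calculated as follows.

1. Gate out debris, doublets and budding cells consistently across doses.
2. Subtract the untagged background, and correct spillover with the single-color controls.
3. Calculate G/R for each cell whose red signal is clearly above background.
4. Plot the distribution at each dose, and summarize each culture by its median and spread.
5. Divide by the zero-dose median to cancel kG/kR and obtain fold induction. If uninduced green is too close to background, scale to the highest dose instead.

Keeping red as the denominator also cancels variation in expression capacity that cell size alone would miss.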